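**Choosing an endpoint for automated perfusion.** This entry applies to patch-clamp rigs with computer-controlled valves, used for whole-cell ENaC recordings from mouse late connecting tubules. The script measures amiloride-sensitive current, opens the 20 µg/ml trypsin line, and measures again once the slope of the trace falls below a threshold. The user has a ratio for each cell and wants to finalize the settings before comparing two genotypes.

Replace the slope trigger with a timer. Trypsin-stimulated current typically tops out within 3–5 minutes before decaying, and this segment also runs up untreated, so variable endpoints include unequal amounts of both effects.

1. Program continuous two-minute amiloride cycles, checking that washout is complete.
2. Divide the amiloride-sensitive current three minutes after the trypsin switch by that one minute before it.
3. Run the same script without enzyme on separate cells of each genotype.
4. Subtract the matching control mean from every treated ratio.

Verify the peak time on your rig first, because this schedule rests on one laboratory's experience.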